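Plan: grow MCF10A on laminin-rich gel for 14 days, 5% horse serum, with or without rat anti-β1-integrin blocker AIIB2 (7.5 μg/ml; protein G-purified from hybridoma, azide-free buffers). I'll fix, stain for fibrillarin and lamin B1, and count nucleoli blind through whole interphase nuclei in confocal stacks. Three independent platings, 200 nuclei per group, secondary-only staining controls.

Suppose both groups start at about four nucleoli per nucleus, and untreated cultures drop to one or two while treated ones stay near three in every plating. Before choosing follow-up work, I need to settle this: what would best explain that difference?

Let's start with what normally happens. MCF10A cells engage laminin, form polarized acini and become largely quiescent by about day 14. Falling from four nucleoli to one or two fits that maturation, and AIIB2 blocks a major class of receptors through which they sense the gel.

Could rat immunoglobulin itself preserve the extra nucleoli? We would need a substantial, sustained response to 7.5 μg/ml of purified, azide-free antibody in epithelial cells lacking conventional activating Fc receptors. The horse serum already supplies, roughly, hundreds of micrograms of foreign immunoglobulin per millilitre. That explanation is remote, so an isotype control would be confirmatory.

Could we simply be comparing cycling cells with resting ones? Treated cells would have to keep dividing after controls stop, whereas β1 blockade generally suppresses growth in nonmalignant mammary cells. They may instead stall or die before forming proper acini, but that is still a consequence of blocking the receptor. Counting through whole interphase nuclei also avoids errors from mitosis or nuclear shape.

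Our best explanation is that β1-integrin engagement with the matrix is needed for the normal reduction in nucleolar number, and AIIB2 largely prevents it. We can base the follow-up on that, asking whether the link runs through acinar maturation or more directly through cytoskeletal signalling. Adding AIIB2 at different stages, while scoring polarity, Ki-67 and cleaved caspase-3, would be a good start.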